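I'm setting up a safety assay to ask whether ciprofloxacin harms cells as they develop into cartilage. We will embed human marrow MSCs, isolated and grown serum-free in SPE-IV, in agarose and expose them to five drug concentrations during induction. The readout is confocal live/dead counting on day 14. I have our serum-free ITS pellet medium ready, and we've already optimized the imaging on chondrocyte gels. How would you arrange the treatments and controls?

First secure a healthy vehicle control by putting 5% SPE-IV in the induction medium of every treatment group, at every change. In pellet medium alone, your MSCs may die in agarose before the readout, which could mask or exaggerate drug toxicity. Chondrocytes survive those conditions, so your imaging trials would not have exposed this. The supplement maintains MSC viability while leaving them able to become cartilage cells.

Begin with drug-free gels, with and without SPE-IV, and stain them on days 10 and 14. The dose has little independent support, so establish that it gives you a sound baseline.

Next, run the vehicle and all five concentrations with the same SPE-IV lot, adding a deliberately killed gel as a staining control. Feed daily for the first three days, then every two to four days, renewing the drug each time.

Calculate live cells divided by total cells in undigested gels, since releasing cells may itself kill them. Finally, keep spare vehicle gels until day 21 and confirm differentiation by procollagen IIB staining.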